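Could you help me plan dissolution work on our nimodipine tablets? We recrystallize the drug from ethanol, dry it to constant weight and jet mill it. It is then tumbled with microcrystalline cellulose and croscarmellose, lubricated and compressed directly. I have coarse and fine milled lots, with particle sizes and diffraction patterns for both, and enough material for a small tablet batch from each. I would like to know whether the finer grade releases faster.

Dissolution curves from tablets like yours arise as water breaks up the compact, wets the exposed crystals and dissolves them. A further influence appears when a drug solution is dried in contact with microcrystalline cellulose. That can slow or speed release, with mixed results between labs, and it calls for checking cellulose addition before and after drying against a dry blend. Your ethanol is gone before the drug meets any excipient, however. You already have a dry blend, so an ordinary particle size comparison will answer your question.

1. Check that the diffraction patterns show the same crystal form in both lots, so that you do not mistake a change of form for a size effect.
2. Make both blends by your existing process, keeping the composition, excipient lots, mixing time and lubrication time the same.
3. Compress them to the same weight and similar hardness. Measure drug content, content uniformity and disintegration time.
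4. Choose a medium that can dissolve at least three times the dose in the vessel volume. Use only as much surfactant as necessary, since an excess can hide differences.
5. Run six tablets per batch with paddles at 37 °C and one fixed speed, such as 50 rpm. Protect the nimodipine from light throughout.
6. Sample at 5, 10, 15, 30, 45 and 60 minutes. Filter immediately through a membrane that retains the fine particles without adsorbing dissolved drug.
7. Assay the samples, correct for the volume withdrawn, and plot the mean percentage dissolved with its spread.

If the fine lot leads at the early times by clearly more than the variation between tablets, you can conclude that it releases faster in this formula. If it does not, look for agglomeration, poor wetting or slow disintegration before paying for further milling.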